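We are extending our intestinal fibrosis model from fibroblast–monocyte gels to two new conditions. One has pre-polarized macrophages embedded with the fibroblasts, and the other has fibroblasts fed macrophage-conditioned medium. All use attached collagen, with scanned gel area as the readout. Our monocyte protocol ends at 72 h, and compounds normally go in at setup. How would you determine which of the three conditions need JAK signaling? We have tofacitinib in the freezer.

First scan untreated gels at least daily to find when each condition starts contracting. Expect macrophage gels to finish within about two days and conditioned-medium gels to need about four, and choose endpoints accordingly.

Then stagger the first dose across each lag. With monocytes, tofacitinib at setup can leave contraction untouched even though waiting a day largely blocks it. The reason is unknown, so replenishing an early dose is no assured remedy.

For monocytes, give separate triplicates 1 µM at 0 h or 24 h, treating the latter as the main test. For the new conditions, try setup, midway through the lag and shortly before onset. Even 24 h has only narrow support, and it may be too late with macrophages. An arm dosed both early and late helps separate fading activity from an effect of early exposure.

Leave the medium in place, match vehicle additions, and confirm that controls have not started shrinking at dosing. Compute 100 × (uncontracted area − final area) / uncontracted area, pairing donor means. Call no condition JAK-independent without demonstrating phospho-STAT3 suppression in parallel gels.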